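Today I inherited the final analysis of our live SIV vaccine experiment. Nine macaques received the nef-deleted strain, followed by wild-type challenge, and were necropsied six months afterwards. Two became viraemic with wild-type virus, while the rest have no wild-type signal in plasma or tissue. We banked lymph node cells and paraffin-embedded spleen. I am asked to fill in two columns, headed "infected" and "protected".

Six months is ample time for an infection to be contained and become invisible to PCR. I'll therefore test node T cells against Nef peptides the vaccine cannot encode, subtracting medium-only background, and stain spleen for wild-type Nef. I need both, as memory can outlive antigen. Animals with only reproducible traces get a third column, "probable controlled or cleared infection". These assays are poorly validated, so I'll check them against unchallenged vaccinees. I'll also rename "protected" as "no evidence of infection", since even complete negatives cannot prove sterilising immunity.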